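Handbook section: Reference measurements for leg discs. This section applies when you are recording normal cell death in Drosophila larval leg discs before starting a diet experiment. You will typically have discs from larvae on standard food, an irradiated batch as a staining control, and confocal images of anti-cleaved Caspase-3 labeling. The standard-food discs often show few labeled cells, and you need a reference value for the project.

The usual practice is to accept sparse labeling once the irradiated control is bright, but an antibody can detect induced death and miss normal death. In eye discs, anti-cleaved Dcp-1 may reveal cells that Caspase-3 misses. Even there, evidence is slight and labs disagree, so test it in leg discs yourself.

1. Divide sibling discs between Caspase-3 and cleaved Dcp-1 (Asp216, initially 1:200). Both are rabbit antibodies, so one secondary would recognize both.
2. Add phalloidin and survey complete stacks. Eye-disc patterns do not predict where leg cells die.
3. Outline the same anatomical region on each maximum projection, because whole-disc values dilute local signal.
4. Divide positive pixels by total pixels in that region. Fix the threshold and microscope settings so that discs are comparable.
5. Test any signal by knocking down *reaper*, *hid* and *grim* with a driver active there. Its near disappearance supports specificity.
6. Report both markers. If neither labels much, write "little apoptosis was detected under these conditions," because two blank stains cannot establish absence.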